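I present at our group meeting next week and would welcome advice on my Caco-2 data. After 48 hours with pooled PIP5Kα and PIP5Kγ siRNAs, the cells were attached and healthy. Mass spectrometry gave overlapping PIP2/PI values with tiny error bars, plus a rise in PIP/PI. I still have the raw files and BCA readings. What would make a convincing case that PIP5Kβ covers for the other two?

You first need evidence that there was no PIP2 loss. This knockdown can pull PI down in healthy cells, so PIP2 could have fallen with it while unchanged PIP seemed to climb. Small error bars cannot reveal that. The effect is not well characterized, so look for it in your files.

Before the meeting, extract PI relative to its internal standard and compare equally seeded wells within each experiment. The BCA readings help show whether cell input differed. Keep your current plot only if the confidence interval for PI excludes a decline that would undermine it.

If PI moved or remains uncertain, plot standard-corrected lipids per unit protein. Calculate 16 × (CV/d)², using the controls' coefficient of variation and the fractional loss d you care about, to estimate replicates per group for 80% power. Protein may well be too noisy, and your slide should then say that the PIP2 change is undetermined.

Propose 30-minute dose series with two pan-PIP5K inhibitors, monitoring PI throughout. Save the PIP5Kβ blot until maintained PIP2 is established.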